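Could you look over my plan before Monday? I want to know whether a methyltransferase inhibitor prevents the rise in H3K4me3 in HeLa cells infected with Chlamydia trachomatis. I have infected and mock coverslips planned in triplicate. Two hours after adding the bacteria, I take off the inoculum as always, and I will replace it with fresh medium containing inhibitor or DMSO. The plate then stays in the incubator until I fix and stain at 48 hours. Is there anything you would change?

Delivering a drug in fresh medium is standard, and its weakness is that feeding can itself alter histone methylation. When Chlamydia-infected cells are refed around 24 hours, part of the hypermethylation expected at 48 hours is lost, in DMSO and drug wells alike. That schedule calls for dosing into the existing medium and keeping some wells untouched.

Your inhibitor, however, goes in at two hours, during the change that removes the inoculum. An untreated infection gets that same change, and nothing is replenished afterward. There is no extra feed, so go ahead as planned.

Match the DMSO concentration, medium volume and cell density across infected and mock wells. Measure H3K4me3 in individual nuclei, masking the inclusions because they also take up DAPI. Report intensities and the percentage of nuclei above twice the matching uninfected mean. Confirm that infection raises the mark in DMSO, then compare inhibitor with DMSO. Measure inclusion fluorescence too, since a drug present for so long could lower methylation simply by slowing bacterial growth.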